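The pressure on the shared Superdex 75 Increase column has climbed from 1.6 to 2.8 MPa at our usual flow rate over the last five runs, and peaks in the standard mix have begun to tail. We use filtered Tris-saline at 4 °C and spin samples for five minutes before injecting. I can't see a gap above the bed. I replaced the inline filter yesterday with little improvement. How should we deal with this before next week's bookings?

The likeliest cause is precipitated protein or lipid fouling the top filter and bed, which would explain both symptoms. Pause use and clean it now.

First, run your usual flow with a union replacing the column. If pressure stays high, isolate the blocked tubing or flow restrictor. Otherwise, work through these steps:

- Bypass the detector and run at about 0.1 to 0.2 mL/min for a 10/300, staying within the column's pressure limit. Wash with one column volume each of water, 0.5 M NaOH and water, then at least two of buffer until the pH recovers. Reverse flow helps shift material at the inlet.
- If pressure remains high, replace the column's own top filter, which is separate from the inline one.
- For stubborn protein, leave it overnight at room temperature in 1 mg/mL pepsin in 0.1 M acetic acid with 0.5 M NaCl, then repeat the NaOH wash. For lipid, try 30% isopropanol at low flow.

Recheck pressure at 4 °C and run the standards. Tailing at normal pressure suggests a disturbed bed, so lower the adapter onto it and retest. If that fails, borrow a column for next week and order a replacement.

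Afterwards, require a 10 to 15 minute spin at top speed or 0.22 µm filtration, and ask what was loaded five runs ago.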